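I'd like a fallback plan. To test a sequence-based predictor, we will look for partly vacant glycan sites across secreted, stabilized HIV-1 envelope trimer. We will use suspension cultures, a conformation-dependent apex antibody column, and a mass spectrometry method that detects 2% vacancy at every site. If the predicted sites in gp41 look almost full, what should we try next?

More sensitivity is the common suggestion, but your detection limit is ample. Look instead at where the sample divides into kept and discarded portions. A cleanup can carry off one class of target while sparing the rest. Washing fat from a lipid extract with hexane, for example, removes some ceramides while phospholipids stay.

Here the vulnerable class is trimer with empty sites, perhaps because it folds imperfectly and binds weakly. Losing it could make you reject a correct prediction.

Change the purification next. On limited evidence, apex antibody capture can overstate occupancy by 20 percentage points or more, as far away as gp41. Make two independent productions of tagged trimer, purifying half of each by antibody and half by tag capture and size exclusion. Compare sites individually, since averaging hides the gap, and test your predictor against the tag-purified values.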